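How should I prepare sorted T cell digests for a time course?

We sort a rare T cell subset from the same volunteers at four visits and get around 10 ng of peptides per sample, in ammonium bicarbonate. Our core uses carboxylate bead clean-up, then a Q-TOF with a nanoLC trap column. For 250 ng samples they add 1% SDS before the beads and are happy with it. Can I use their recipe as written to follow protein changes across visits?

Swap the SDS for polyethylene glycol (PEG). SDS tolerance shrinks with peptide amount: 250 ng can handle 5%, but at your level 1% wipes out roughly three quarters of IDs. Omitting the carrier loses peptides too, while PEG can leave you ahead overall.

Dissolve equal parts PEG 200, 400, 600, 3000, 4000 and 8000 in water to 2% total. Add 0.75 µL per 14.25 µL digest before the beads, and keep using the trap. This isn't widely tested, so compare 0, 0.01 and 0.1% final PEG on spare digest first.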